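Dividing by a reference builds in a prediction about how that reference behaves, and when the prediction fails, the error looks like a result. I have been reading about two examples.

Cells display protein fragments on MHC class I molecules. Rapidly destroying an abundant protein can increase both the display of its fragment and the surface total of the molecule carrying it, probably because fragments are in short supply. Expressing display relative to that total understates the gain.

Bacterial promoters are often measured against a standard, J23101. The regulator LuxR with its inducer can turn that standard down, for reasons still unknown, so test promoters seem stronger under those conditions although the cultures look perfectly healthy.

So an oversized denominator conceals, and an undersized one exaggerates.

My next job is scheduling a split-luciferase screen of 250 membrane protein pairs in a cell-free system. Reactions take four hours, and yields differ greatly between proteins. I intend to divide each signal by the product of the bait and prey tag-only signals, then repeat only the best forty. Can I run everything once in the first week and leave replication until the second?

That schedule lets a ratio decide what is discarded for good. In cell-based split-intein screens, background can rise far more slowly than the tag-only product. If that carries over, I get both errors together: high-yield interactors understated like the displayed fragment, and low-yield non-interactors inflated like the promoters. Repeating the survivors would simply reproduce the bias.

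Unlike those cases, mine involves no treatment shifting the reference, so an untreated control won't help. I need to measure how background scales in this system. The first week must include about 80 unlikely pairs, covering the whole range of products and run with the candidates and tag-only controls. I'll fit their log signal against log product and see whether the slope falls below one, holding back a few extra negatives to check the fit. The forty candidates lying furthest above that line will go into the second week, with the negatives run again beside them.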